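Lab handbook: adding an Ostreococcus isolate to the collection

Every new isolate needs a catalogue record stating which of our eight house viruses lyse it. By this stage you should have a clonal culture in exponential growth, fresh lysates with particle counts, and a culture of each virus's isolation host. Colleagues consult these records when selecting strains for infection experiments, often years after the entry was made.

Test each isolate both in soft agarose and in liquid. Liquid alone can overlook much of the lysis in less susceptible strains, while plates occasionally miss some too.

1. Split one starter between formats and match lysate, light and temperature, so the results are comparable. Include reference pairs, since old scores may no longer hold.
2. Place two 3 µl drops on cells embedded in 0.15% agarose. After seven days, record strong, small or turbid, or absent clearing, so weak responses are preserved.
3. Mix about 10^6 cells with 10^7 particles per ml of liquid. Plot infected/control fluorescence over fifteen days, because cultures can die slowly or recover.
4. Calculate ln(final/initial particle concentration), as production can occur without collapse. Verify rises by titration on the isolation host against a cell-free control.
5. Repeat mismatches with serial dilutions, because isolated plaques distinguish propagation from clearing by concentrated lysate.
6. Enter plate, liquid and production results separately, so colleagues know what to expect in their own setup. Write "assay-dependent" for persistent mismatches and "no detected lysis" for double negatives.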